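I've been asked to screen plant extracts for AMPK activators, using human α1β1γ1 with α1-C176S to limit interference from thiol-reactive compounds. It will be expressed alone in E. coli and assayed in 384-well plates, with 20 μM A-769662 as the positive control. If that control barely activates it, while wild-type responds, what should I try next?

We would be trusting a small substitution to remove one property and spare the rest. But a residue can support several processes, and replacing it can stop them all. I remember that alanines meant to prevent phosphorylation can also weaken a partner's binding nearby, probably by removing side contacts, making the phosphates look too important.

Here I'd be tempted to decide that drug activation requires the thiol, and abandon a usable enzyme. The actual second loss is something I could only look up. Bacterial wild-type is around 60% autophosphorylated at β1-Ser108, which stabilises the drug pocket. C176S lacks that phosphate but remains activatable, although the evidence is narrow.

Before making more protein, I'll blot for pSer108 and total β1, then try A-769662 together with AMP, expecting synergy. For the screen, I'll incubate the mutant with CaMKK2 and MgATP until pThr172 and pSer108 both level off. It should then respond to A-769662 alone.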